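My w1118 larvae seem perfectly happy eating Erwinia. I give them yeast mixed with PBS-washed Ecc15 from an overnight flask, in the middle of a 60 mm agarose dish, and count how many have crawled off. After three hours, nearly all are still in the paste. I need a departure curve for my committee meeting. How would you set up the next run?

Most people would watch for longer, but I would change the dish first. Overnight Ecc15 appears to become repellent only once its metabolism resumes, and yeast paste on agarose does not provide enough for that.

Split one batch of paste between LB agar and agarose. Leave the patches at room temperature for 30 minutes, then add larvae and count departures regularly for 2.5 hours, keeping the dishes dark. Include clean yeast on LB, where they should stay. Expect most to abandon heavily contaminated paste on LB, and interpret staying only after that test.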